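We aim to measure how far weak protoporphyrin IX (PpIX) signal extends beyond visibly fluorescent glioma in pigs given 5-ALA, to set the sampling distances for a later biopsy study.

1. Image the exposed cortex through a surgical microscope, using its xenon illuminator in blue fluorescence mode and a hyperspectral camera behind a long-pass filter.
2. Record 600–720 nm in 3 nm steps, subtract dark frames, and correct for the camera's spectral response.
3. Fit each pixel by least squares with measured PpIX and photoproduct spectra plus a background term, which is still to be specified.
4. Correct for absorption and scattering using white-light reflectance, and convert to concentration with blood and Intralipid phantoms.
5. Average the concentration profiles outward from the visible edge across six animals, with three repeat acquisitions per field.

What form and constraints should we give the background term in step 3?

The distance we want will be set where PpIX is weakest, so a small background error could become a long apparent tail. A smooth autofluorescence curve would be a reasonable choice with a clean laser or filtered LED. Here, though, the source is a xenon lamp, which produces plenty of light between 600 and 720 nm before filtering. Any that escapes the excitation filter will reflect from the cortex and pass straight through the long-pass filter. Dark frames cannot remove it, and correcting the camera response does not distinguish it from fluorescence.

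I cannot tell from the outline how large that leak is, but its shape could matter. It would combine the lamp spectrum, any filter ripple and the tissue reflectance, which climbs steeply above 600 nm as haemoglobin absorption falls. A straight line or exponential could leave a shoulder that the fit assigns to PpIX or photoproduct. Since blood content changes around a tumour, that error could vary with distance and survive averaging across all six pigs. Step 4 would only rescale it.

A free spline would absorb the leak, but could also absorb weak PpIX, particularly its broad band near 705 nm. Borrowing the background from distant cortex has a similar drawback, since that tissue may contain PpIX after 5-ALA. Sampling is not my concern, as 3 nm steps resolve the main peak adequately, and photoproduct already has its own term.

I would use two measured background components, each with a fixed shape at a given pixel and a nonnegative amplitude. One is cortical autofluorescence recorded before 5-ALA or in an undosed animal, with leakage removed. The other is the blue-mode spectrum from a nonfluorescent white standard, taken through the same optics and multiplied by that pixel's white-light reflectance. If there is no leak, this component simply drops out. I would let the PpIX amplitude go negative, because clipping noise at zero would itself create a positive tail on averaging.

I am fairly confident in that form. Before setting biopsy distances, I would check that it returns zero PpIX across varying blood content in PpIX-free phantoms, and use the scatter there to set the minimum detection limit.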